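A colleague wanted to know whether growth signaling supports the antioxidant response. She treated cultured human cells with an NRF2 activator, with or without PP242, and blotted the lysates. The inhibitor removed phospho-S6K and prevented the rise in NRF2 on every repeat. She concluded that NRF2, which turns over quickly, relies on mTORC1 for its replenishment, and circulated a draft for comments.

The draft shows that PP242 prevents induction, but it should add that this may be independent of mTOR. Losing phospho-S6K confirms mTORC1 inhibition without connecting it to NRF2. Repeats cannot make that connection, because off-target effects are reproducible too, and rapid turnover does not establish a need for mTORC1.

Indeed, HEK293T cells can lose induction under PP242 yet keep it under Torin1, rapamycin or starvation, making another target the leading explanation. Support for this is limited to blots in one line, with no genetic confirmation, and results elsewhere are mixed. She should test her own system as follows.

1. Set up vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation together, each with and without about four hours of activator. Hold oxygen constant, since hypoxia can weaken induction by electrophiles.

2. Start Torin1 at 250 nM and rapamycin at 20–100 nM. Torin1 is the essential comparison, as it inhibits the same active site with different chemistry. Rapamycin leaves much 4E-BP1 phosphorylation and acute mTORC2 activity intact.

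3. Probe NRF2, phospho-S6K and phospho-4E-BP1, adding phospho-AKT Ser473 for any mTORC2 claim. Adjust PP242 and Torin1 until they suppress the phosphorylation markers equally.

4. Normalize NRF2 to loading, subtract the value without activator from the value with it, and directly test each treatment's induction against vehicle's.

5. Report a probable off-target effect if the block is unique to PP242. If both active-site inhibitors produce it, seek genetic confirmation of mTOR's role.

6. Only then locate the affected step. Apply 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal NRF2 buildup argues against reduced synthesis, while diminished buildup leaves the responsible target unknown.

Even a negative result for mTOR would leave room for a role in other cells or during longer inhibition.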